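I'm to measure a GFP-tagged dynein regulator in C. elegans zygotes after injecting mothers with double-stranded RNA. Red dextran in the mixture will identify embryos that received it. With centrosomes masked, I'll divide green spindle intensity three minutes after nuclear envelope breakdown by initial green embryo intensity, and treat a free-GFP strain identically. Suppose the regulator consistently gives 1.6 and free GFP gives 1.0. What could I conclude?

Bright centrosomes could inflate a spindle average, but they'll be masked. What catches my eye is a supposedly inert additive in an enrichment assay, since a baseline that shares the effect will conceal it. A fungal strain with a switchable gene can be impaired even while the gene is on, making the switch-off look mild. Dextran likewise makes a poor baseline here, because it collects in the spindle region after breakdown and shrinks any signal divided by it.

For that to happen, though, its intensity must enter the calculation. Mine only tells me which embryos to film. The denominator is the green channel's own starting value, and the passive comparison is free GFP, which doesn't accumulate.

I'll run the experiment as planned and take those numbers at face value. Under this knockdown, the regulator would be enriched about 1.6-fold beyond passive entry, by a mechanism that this measurement leaves open.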